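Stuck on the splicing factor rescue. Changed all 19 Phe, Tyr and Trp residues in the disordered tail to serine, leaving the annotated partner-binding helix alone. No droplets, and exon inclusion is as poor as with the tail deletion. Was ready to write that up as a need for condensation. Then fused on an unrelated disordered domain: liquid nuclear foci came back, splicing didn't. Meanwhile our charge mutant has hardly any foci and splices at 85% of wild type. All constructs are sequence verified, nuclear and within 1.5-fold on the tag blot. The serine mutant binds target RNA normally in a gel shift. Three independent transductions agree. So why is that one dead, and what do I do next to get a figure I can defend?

Most likely changing all 19 aromatics removed some that have a job besides condensation, perhaps binding a partner. Sparing the annotated helix doesn't protect those. In TDP43, for example, the phenylalanines are needed for droplets but largely dispensable for exon skipping, while the two tryptophans flanking the helix support skipping although droplets form without them. Your fusion restores foci without splicing, and the charge mutant splices with hardly any, so the data argue against a need for visible condensates. Less likely, the 19 substitutions destabilise the helix or introduce inhibitory phosphorylation, or splicing needs small aromatic-driven clusters that the charge mutant retains and the fusion can't mimic.

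Start by changing Phe, Tyr and Trp to serine in separate constructs, since the division of labour may differ in your protein. Try the most abundant type for removing foci, widening the substitution only if they persist. A variant that loses foci but still splices would back up your charge mutant, and one that keeps foci but loses splicing points to residues with another job.

Meanwhile, run co-immunoprecipitation of the known partner from nuclease-treated nuclear extracts, comparing wild type, serine mutant, charge mutant, fusion and tail deletion. You're looking for binding that tracks splicing. If that partner is retained, take the same panel to IP mass spectrometry in triplicate, or TurboID if the contacts are too weak to survive washing. A Phos-tag gel with and without phosphatase will check for new phosphorylation, and alanine substitutions would get around it.

If the types don't separate cleanly, split the 19 residues into three or four blocks, restoring each in the serine mutant and mutating each in wild type. Prioritise conserved aromatics, especially tryptophans and those flanking the helix. Include two constructs with about half the aromatics restored at different, evenly spread positions. Rescue by one block points to a motif, which you can narrow to point mutants and test by peptide pull-down. Rescue that follows aromatic number regardless of position points to distributed contacts, either with a partner or with itself. The strongest result would be a small mutant that keeps foci but loses binding and splicing, ideally rescued by tethering the partner.

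You already have a defensible figure. Show the constructs, expression, gel shift, fraction of nuclear signal in foci and exon inclusion, plotting each transduction separately and adding two or three endogenous targets if you can, since a reporter can overstate a defect. State that tail aromatics are required for splicing, while prominent foci are neither necessary nor sufficient in this assay. Leave submicroscopic assemblies open, since your imaging can't exclude them.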